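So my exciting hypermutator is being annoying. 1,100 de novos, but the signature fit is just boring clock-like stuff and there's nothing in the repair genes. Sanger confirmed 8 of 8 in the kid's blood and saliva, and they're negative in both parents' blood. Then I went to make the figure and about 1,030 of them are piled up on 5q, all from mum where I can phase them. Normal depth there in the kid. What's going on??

Most likely mum has a blood clone that has lost one 5q haplotype. Variants she passed on from it look de novo, and Sanger on her blood misses them too. The remaining 70 or so are a normal count.

1. Plot her depth and B-allele frequency along chromosome 5. Allelic imbalance with reduced depth means a deletion, while normal depth means copy-neutral loss of heterozygosity.
2. Look for a few alternate reads in her BAM, left by normal cells.
3. Confirm by testing several variants in her skin fibroblasts or hair follicles, where they should be heterozygous. Saliva contains too many leukocytes.

If confirmed, mask the region and drop the hypermutator label. Raise it promptly through your clinical incidental findings route, because a large 5q clone can indicate myelodysplastic syndrome.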